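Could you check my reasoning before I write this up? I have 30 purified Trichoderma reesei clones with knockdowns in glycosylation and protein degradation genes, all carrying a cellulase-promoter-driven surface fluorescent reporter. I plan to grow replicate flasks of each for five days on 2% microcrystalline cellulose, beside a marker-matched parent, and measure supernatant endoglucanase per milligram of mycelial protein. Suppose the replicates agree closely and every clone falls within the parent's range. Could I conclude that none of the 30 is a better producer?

Yes, you could, for these conditions. A library of this kind can hide its hypersecretors when it is judged by the fluorescence of 13-hour germlings, and a match with the parent at that age calls for a later look. You, however, are measuring secreted enzyme after five days on cellulose, which is the very test a fluorescent hit would have to pass. Your control and normalization are also appropriate. Run the flasks as planned, and if the values overlap, report no detectable improvement in endoglucanase and set these clones aside.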